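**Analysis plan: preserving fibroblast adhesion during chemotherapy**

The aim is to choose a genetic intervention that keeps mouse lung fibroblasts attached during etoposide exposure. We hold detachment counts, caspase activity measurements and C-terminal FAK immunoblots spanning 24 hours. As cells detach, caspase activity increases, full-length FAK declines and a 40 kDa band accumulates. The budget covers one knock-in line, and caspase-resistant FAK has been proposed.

The usual first move would be to correlate the small-to-large band ratio with detachment and then mutate a predicted cleavage site. However, that ratio may combine two independent events: damage-induced transcription of FRNK, which matches FAK's C-terminus, and loss of FAK. A resistant knock-in might prevent neither.

The choice of line will therefore depend on the band's origin.

1. As the deciding test, we will treat existing FAK-null fibroblasts whose upstream lesion is verified to spare FRNK. A band arising there cannot be a FAK fragment.
2. We will seek supporting evidence from a confirmed QVD-OPh block and RT-PCR for FRNK's unique first exon.
3. If the band requires FAK and caspases, we will map the site and build the knock-in. If it is FRNK, we will instead delete the FRNK-specific noncoding region, verify preserved FAK expression, and measure detachment.

FAK loss will be analyzed as its own variable, since it can continue without FRNK. Lysosomal degradation is plausible but unproven. We will examine LAMP2 colocalization and protection by E64d, which also inhibits calpains.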